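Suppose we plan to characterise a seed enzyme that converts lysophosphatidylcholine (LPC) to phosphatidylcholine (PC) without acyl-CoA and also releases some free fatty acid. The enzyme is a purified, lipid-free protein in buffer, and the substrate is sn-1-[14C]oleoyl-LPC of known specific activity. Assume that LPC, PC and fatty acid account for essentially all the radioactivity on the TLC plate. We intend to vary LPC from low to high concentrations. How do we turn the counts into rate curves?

Begin with what contributes substrate to the tube. Oilseed microsomes bring their own LPC, which dilutes the label and sets a natural level at which to judge the product split. In safflower membranes, limited evidence indicates that far exceeding that level can favour free fatty acid and conceal transacylation. A purified, lipid-free protein brings no such pool, so the ordinary titration is right.

Let a be the specific activity of the LPC in dpm/nmol. Because all the substrate comes from the stock, every nanomole of acyl chains carries a dpm, whichever product it enters.

Hydrolysis releases one chain per LPC. If the fatty acid band holds F dpm above the blank after t minutes with m mg of enzyme, then

hydrolysis rate = F/(a × t × m).

Transacylation moves a chain from one LPC to another, so each PC contains two chains from the stock. If its band holds P dpm above the blank, then

PC formation rate = P/(2a × t × m).

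Both rates are in nmol per minute per mg. The fraction of consumed LPC entering PC is P/(P + F). No further term is needed, because other products carry negligible label.

To obtain the curves, proceed as follows.

1. Prepare a broad series of LPC concentrations with a fixed amount of enzyme, and include a heated-enzyme blank at each.

2. Choose times over which products accumulate linearly and only a small part of the substrate is consumed.

3. Extract and separate the lipids, count the three bands, convert to dpm, and subtract the blanks from the products.

4. Confirm with phospholipase A2 that the PC has substantial sn-2 label. The reaction as written predicts about half.

5. Plot each rate against LPC concentration, fitting a saturation model only where the data support one.

Any change in the product split with concentration will appear in those curves as part of the enzyme's behaviour. Run the full titration as planned, using the stock's specific activity without correction.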